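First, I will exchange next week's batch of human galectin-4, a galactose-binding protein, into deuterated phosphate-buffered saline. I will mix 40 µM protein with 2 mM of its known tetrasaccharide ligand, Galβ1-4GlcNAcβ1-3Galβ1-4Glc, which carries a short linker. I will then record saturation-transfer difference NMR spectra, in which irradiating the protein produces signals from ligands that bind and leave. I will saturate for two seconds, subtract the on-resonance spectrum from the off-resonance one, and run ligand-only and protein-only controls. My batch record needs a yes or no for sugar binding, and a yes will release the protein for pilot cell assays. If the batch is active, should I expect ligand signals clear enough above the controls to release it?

Galectin-4 binds sugars like this one fairly weakly, typically with dissociation constants from tens of micromolar to around a millimolar. Is that suitable here? Even at 1 mM affinity, 2 mM ligand would occupy about two thirds of the sites. With an association rate near a million per molar per second and an affinity of 100 µM, each sugar would leave about a hundred times per second. Two seconds therefore allows many turnovers, enough to mark a useful part of the fiftyfold ligand excess. At roughly 36 kDa, the protein also tumbles slowly enough to spread saturation well.

Could the pulse excite the ligand directly? Sugar ring protons lie well away from the usual irradiation region near zero ppm, but a linker may contribute aliphatic protons closer to it. Any resulting signal would also appear in the ligand-only sample, while the protein-only sample reveals the broad protein background. Both are already accounted for.

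What about the linker sticking to the protein and imitating sugar recognition? A short linker offers little hydrophobic surface, and contact through it would mainly highlight its own protons. Proper binding should highlight the galactose ring, which stacks against a tryptophan in the site. I see little room for a misleading yes.

Then I wonder whether the buffer changes anything. Heavy water replaces exchangeable protons, but the measurement uses carbon-bound ones, and it actually reduces the loss of saturation to solvent. Galectins need no calcium, so phosphate cannot deprive them of a required metal. If lactose was used in purification, the same buffer exchange should dilute it far below the 2 mM ligand, leaving little competition. The spectrum won't establish that every protein molecule is active, but the record asks only whether the batch binds sugar.

Yes, I would expect an active batch to give ligand signals clearly above both controls, and I am quite confident of that. Go ahead as planned and release it on a positive result.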